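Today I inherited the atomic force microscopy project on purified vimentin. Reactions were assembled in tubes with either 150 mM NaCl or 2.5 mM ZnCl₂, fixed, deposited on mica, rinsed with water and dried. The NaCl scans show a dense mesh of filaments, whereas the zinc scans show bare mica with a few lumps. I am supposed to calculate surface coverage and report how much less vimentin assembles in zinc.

The zinc samples were transferred and rinsed before anyone looked. Zinc can make huge vimentin bundles that washed EM grids miss, and mica may lose them too, though I need to check that. Coverage could simply measure what stuck.

I'll mix 5 µL each of 10 µM vimentin and 5 mM ZnCl₂ directly on glass, add a coverslip, wait 15 minutes, and view it wet and unwashed by differential interference contrast beside a protein-free control. FITC-labelled vimentin will show whether any fibres contain protein. The thin NaCl filaments still need AFM or TEM.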